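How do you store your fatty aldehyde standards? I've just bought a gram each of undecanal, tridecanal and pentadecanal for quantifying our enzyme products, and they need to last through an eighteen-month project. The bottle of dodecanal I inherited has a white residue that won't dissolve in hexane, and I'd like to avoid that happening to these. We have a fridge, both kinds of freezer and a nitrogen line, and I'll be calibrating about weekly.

I'd store them as dilute, single-use aliquots under nitrogen at −80 °C. Your dodecanal residue is probably trimer or polymer. Air oxidises aldehydes to acids, which catalyse that reaction, and neat aldehydes can trimerise even in the cold, so dilution matters.

1. Make stocks as soon as you open the bottles. Pentadecanal may need gentle warming, and all three should be clear when melted.
2. Weigh out enough for 10 to 20 mM in dry hexane, or acetonitrile for HPLC or aqueous spiking. Avoid alcohols, which form hemiacetals and acetals.
3. Dispense about 100 aliquots of mixed standard into amber glass vials with PTFE-lined caps, flush briefly with nitrogen and freeze. That covers 78 weeks with spares.
4. Each week, bring one to room temperature before opening, check that everything has redissolved, and make fresh dilutions.
5. Keep the remaining neat material in small portions under nitrogen at the supplier's recommended temperature.

If space is tight, −20 °C is reasonable, but plan on fresh stocks every three months or so.

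For GC, add a stable internal standard such as hexadecane and record the peak ratios on day one. It corrects for evaporation and reveals losses that weekly recalibration would hide. Remake the stocks if the ratios fall by more than about 5%, checking the neat material's purity first.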